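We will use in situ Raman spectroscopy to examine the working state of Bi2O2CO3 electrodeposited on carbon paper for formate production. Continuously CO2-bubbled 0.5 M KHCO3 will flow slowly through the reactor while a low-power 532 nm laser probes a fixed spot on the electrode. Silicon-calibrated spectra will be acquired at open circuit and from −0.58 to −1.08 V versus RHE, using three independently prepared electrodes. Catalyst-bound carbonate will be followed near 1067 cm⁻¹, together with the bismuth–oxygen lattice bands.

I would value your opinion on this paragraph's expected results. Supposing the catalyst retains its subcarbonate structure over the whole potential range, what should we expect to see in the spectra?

Let's draw the laser focus, which includes both solid and electrolyte. Dissolved bicarbonate has bands near 1015 and 1360 cm⁻¹, which we can resolve from ours. Dissolved carbonate, near 1065 cm⁻¹, overlaps almost exactly. In CO2-saturated 0.5 M KHCO3, however, we have only roughly millimolar carbonate, against more than ten moles per litre within the crystal.

Now we apply current. The surface becomes alkaline, and with slow flow local carbonate might reach roughly tenths of a molar at the most negative potentials. That could add intensity, especially over a thin deposit, but a well-covered spot in good focus should still be dominated by the solid. We have a useful gauge in the open-circuit spectrum: if 0.5 M bicarbonate gives only a weak band beside the catalyst's, the carbonate made from it should also contribute modestly. More decisively, dissolved carbonate cannot produce the bismuth–oxygen lattice bands that we are also following.

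Bubbles may dim the signal as the current rises, but they should weaken all the solid's bands together without changing the pattern.

So, if the structure is retained, we expect the 1067 cm⁻¹ band and the lattice bands, notably the strong one near 160 cm⁻¹, to persist at essentially their open-circuit positions through −1.08 V on all three electrodes. Absolute intensities may vary, and the carbonate band may gain a little from solution. We should see no growth of metallic bismuth bands near 70 and 97 cm⁻¹, if our filter reaches that low. The joint persistence of carbonate and lattice bands is the signature of retention.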